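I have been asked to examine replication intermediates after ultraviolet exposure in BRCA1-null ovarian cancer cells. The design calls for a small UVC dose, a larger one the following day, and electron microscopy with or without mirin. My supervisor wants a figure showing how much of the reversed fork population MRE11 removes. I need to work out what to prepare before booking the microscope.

That figure would equate forks gained under mirin with forks lost to degradation, and I can't assume that. After a cisplatin pre-dose, mirin brings reversed forks back in these cells even though their fiber tracts are already full length. It also cuts the share of forks with visible gaps by over half. Pre-dosing abolishes tract shortening with UVC too, so I should expect a similar disagreement and look for it.

Fibers therefore come first, using both UVC doses at the microscopy timing, plus and minus mirin. I'll measure the first label on 200 two-color fibers per condition. On any micrographs we collect, I'll record single-stranded gaps along the daughter arms, ignoring the junction.

If tracts keep their length, the next thing to try is the same mirin comparison by microscopy in BRCA-proficient cells, with and without the small dose. A rise from a low level would show that mirin can add reversed forks where protection already works. A high, flat count wouldn't answer anything.

My legend will say "degraded" only if mirin prevents measurable shortening. Failing that, it will say "mirin-sensitive reversal."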